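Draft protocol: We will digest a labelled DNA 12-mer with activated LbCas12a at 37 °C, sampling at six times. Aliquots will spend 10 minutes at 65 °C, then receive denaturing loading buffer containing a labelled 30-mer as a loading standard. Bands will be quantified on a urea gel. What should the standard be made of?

Comments: A standard must stay whole, and nominal protection can leak, much as a fly "null" allele of the receptor Draper still makes protein. Active LbCas12a can cut fully 2′-O-methyl, phosphorothioate or partly locked nucleic acid (LNA) strands. A standard present during digestion would therefore need LNA throughout, and a check, since laboratories' results are mixed.

Such cutting requires working enzyme, however, and this standard arrives after the reaction has been stopped. Ordinary DNA will do.

1. Order the labelled 30-mer as plain DNA.
2. Heat each aliquot as planned.
3. Add equal amounts of standard with the loading buffer.
4. Divide each substrate band's intensity by that of its lane's standard.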